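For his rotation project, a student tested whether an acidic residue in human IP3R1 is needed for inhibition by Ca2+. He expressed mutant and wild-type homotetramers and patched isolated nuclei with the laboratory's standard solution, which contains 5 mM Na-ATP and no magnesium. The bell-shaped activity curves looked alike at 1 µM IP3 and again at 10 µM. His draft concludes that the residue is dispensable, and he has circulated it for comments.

The conclusion goes beyond the data, because every patch saw saturating free ATP. Under that condition, a receptor with a damaged inhibitory site can still close like wild type. Agreement between IP3 doses offers no reassurance, since the concealment persists at both.

He should rebuild the comparison around 100 µM Na-ATP and 1 µM IP3, still without magnesium. This is close to the ATP EC50 of about 150 µM and sacrifices little signal. The bell will move toward higher Ca2+, so his series should run from 0.05 to at least 300 µM, with most patches above 10 µM where wild type declines. Such dilute ATP buffers Ca2+ poorly, so he needs a chelator and fresh measurements of free Ca2+.

He should then fit the rise and fall independently. A mutant that activates normally but remains more active during the fall has selectively lost some inhibition. His 5 mM series stays useful as the second condition, showing whether any difference depends on ATP. The residue may yet prove dispensable, since this behavior is documented for only one site and its mechanism is unsettled.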